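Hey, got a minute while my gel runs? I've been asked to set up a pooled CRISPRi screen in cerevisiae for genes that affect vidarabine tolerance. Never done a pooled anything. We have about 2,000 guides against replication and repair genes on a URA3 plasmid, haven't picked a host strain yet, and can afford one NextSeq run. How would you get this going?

Start with the host, because ordinary yeast phosphorylates vidarabine poorly and barely responds. I'd use an ADE2 ura3 W303 strain with human adenosine kinase and deoxycytidine kinase integrated together at LEU2, plus dCas9-Mxi1 if your plasmid lacks it. Adenosine kinase is the likely activator here, since deoxycytidine kinase handles vidarabine poorly. Native uptake suffices in defined medium lacking thiamine, adenine, uracil and leucine, but needs checking in other media or backgrounds such as BY4741.

Inducible repression is best, since many of your targets are essential. Confirm that the drug works and find a soluble dose that slows growth by 20 to 30%. If none does, check kinase expression, then add the human transporter ENT1 and retest before screening.

Check that the library includes nontargeting guides, ideally 50 to 100. Transform with lithium acetate, aiming for at least 200,000 colonies, then pool and freeze aliquots.

Grow three replicates in that dropout medium, take a starting sample, induce, and split each into drug and matched DMSO, adding a second dose if you can. Keep them in log phase for about ten doublings, carrying at least two million cells through every transfer so guides aren't lost by chance.

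Extract plasmid DNA and amplify the guides with indexed primers and minimal cycles. One or two million reads per sample is plenty, so everything fits on one run. Ask the core about staggered primers and PhiX, since amplicons have low diversity.

Compare drug against DMSO with MAGeCK, then retest genes supported by several guides individually. Freeze spare pellets at every harvest, so a failed prep won't cost you the screen.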